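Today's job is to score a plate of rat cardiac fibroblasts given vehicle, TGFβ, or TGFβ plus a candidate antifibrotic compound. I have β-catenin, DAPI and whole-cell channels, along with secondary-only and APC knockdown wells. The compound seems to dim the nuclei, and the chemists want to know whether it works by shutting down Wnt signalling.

First I need to know whether Wnt was ever on. TGFβ can increase β-catenin everywhere, "active" form included, without driving Wnt transcription, so dimmer nuclei might just mean less protein overall. For every cell I'll calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background), using secondary-only backgrounds. APC knockdown should raise this, whereas general accumulation leaves it flat or slightly lower. Reports on TGFβ conflict, and the ratio can miss inhibitors acting on transcription, so I'll check AXIN2 in every group before assigning a mechanism.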